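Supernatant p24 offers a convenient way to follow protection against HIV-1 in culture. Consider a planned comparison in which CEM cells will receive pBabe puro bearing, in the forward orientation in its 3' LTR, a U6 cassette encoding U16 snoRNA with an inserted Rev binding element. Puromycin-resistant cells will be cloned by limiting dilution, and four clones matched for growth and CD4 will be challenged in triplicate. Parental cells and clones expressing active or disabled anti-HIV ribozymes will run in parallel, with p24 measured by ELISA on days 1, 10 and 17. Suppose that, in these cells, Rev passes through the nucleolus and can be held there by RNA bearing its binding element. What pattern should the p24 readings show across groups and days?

Let's follow Rev. It exports the unspliced viral RNA that encodes Gag, the source of p24. U16 should carry the binding element into the nucleolus, where we are told Rev can be held. Decoy cells can therefore still become infected, but should release much less virus, and that advantage compounds over successive rounds of spread.

Could the vector's promoters spoil this? The LTR and SV40 promoters can transcribe through a forward cassette in the 3' LTR, placing decoy sequence in long RNAs. To change our prediction, though, that traffic would have to suppress U6 enough to leave too little short decoy. U6 is a strong, independent polymerase III promoter with its own terminator, and making long transcripts doesn't use up the short ones. A cassette in the usual U3 position is also copied into both LTRs. We should expect adequate expression, which a Northern blot can confirm by size.

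Could we have picked clones that simply support HIV poorly? Matching growth and CD4 removes two major causes, and agreement among four clones makes chance an unlikely explanation. The disabled ribozyme clones also show whether transduction, selection and cloning confer resistance by themselves.

On day 1, we expect low, similar p24 in every group, mostly reflecting residual inoculum. By day 10, parental and disabled ribozyme cultures should have risen substantially, and by day 17 they should be high, possibly levelling off as cells die. The disabled ribozyme might cause a slight delay through antisense pairing. Decoy and active ribozyme clones should remain far below those controls on both later days, with some variation between clones and perhaps a modest late rise in weaker expressers. We can't rank the two protective constructs from the design alone.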